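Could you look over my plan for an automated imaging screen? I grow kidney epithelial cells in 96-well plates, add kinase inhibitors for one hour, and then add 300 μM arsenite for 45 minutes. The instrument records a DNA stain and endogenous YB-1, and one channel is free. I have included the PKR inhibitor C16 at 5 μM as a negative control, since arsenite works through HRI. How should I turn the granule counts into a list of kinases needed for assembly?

Your negative control could look like a strong hit. An hour of 5 μM C16 can leave almost no granules with eIF2α phosphorylation undiminished, so the stressor's kinase does not predict what an inhibitor will do. C16, like actinomycin D, shifts HuR and TIA-1 out of the nucleus. These proteins may soak up the free mRNA that would otherwise seed granules. Check every compound for this behavior.

1. Give the free channel to HuR. Include vehicle and each drug, both with and without arsenite. Compute mean nuclear HuR divided by mean cytoplasmic HuR per cell, and flag drugs that lower it relative to vehicle. This is the most important addition.
2. Keep scoring with endogenous YB-1, since HuR and TIA-1 backgrounds change and overexpressed YB-1 suppresses assembly. Use total granule area × (mean granule intensity − surrounding cytoplasmic intensity).
3. Retest hits across doses and pretreatment times, plotting granule signal against the HuR ratio. Look for conditions that inhibit the target but leave HuR in place, or deplete the kinase genetically.
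4. Measure phospho-eIF2α in sister wells. Granule loss with sustained phosphorylation places the block downstream or in parallel.
5. Switch the trigger to 2.5 μg/ml puromycin plus 10 μM VER-155008, then wash out the inhibitor under continued stress. For C16, expect granules and nuclear HuR to recover together in roughly an hour.
6. Test the need for a nucleus on coverslips. Apply 1 μM cytochalasin D for one hour, spin them inverted at 8,000 × g for 25 minutes at 34°C, wash, and rest them for an hour. Add drug and stress, then compare enucleated cells with intact neighbors. Nuclear dependence is established only for actinomycin D.

Treat a flag as grounds for follow-up, because the HuR link is a correlation from one cell line. Unflagged hits need validation too, since compounds that trap polysomes block granules by another route.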